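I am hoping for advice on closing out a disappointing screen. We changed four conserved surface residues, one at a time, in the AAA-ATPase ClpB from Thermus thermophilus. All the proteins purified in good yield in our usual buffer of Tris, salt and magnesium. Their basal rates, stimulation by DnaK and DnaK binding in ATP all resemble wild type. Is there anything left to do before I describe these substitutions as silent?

Yes, test a second purification condition. A mutant that looks normal when prepared without nucleotide can show altered activity when prepared with ADP. Good yield does not exclude this, and briefly supplying ATP may leave that history intact.

Split each harvest, including wild type, before lysis. Keep 1 mM ADP in every buffer for one half and omit it from the other. Repeat your three measurements at equal final ADP, comparing within each condition. Call a substitution silent in these assays only if it matches wild type both ways. Support comes from a single enzyme, so try one ClpB mutant alongside wild type first.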